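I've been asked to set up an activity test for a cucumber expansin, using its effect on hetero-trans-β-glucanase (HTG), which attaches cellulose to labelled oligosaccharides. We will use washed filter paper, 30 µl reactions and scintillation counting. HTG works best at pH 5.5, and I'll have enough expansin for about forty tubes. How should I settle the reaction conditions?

This is an indirect measurement, with one protein seen only through the boost it gives another. In such tests, knowing where the reporting enzyme runs fastest doesn't tell me where the boost is largest. I could optimise away my own signal.

Bacterial EXLX1 is the warning. It stimulates HTG most at pH 4.5 and moderately at 6 to 6.8, but insignificantly at 5.5, for reasons still unknown. The cucumber protein may follow another pattern, but simply borrowing HTG's optimum risks a test that fails every good preparation.

So twelve tubes' worth goes on finding the pH with the best contrast: triplicates at 4.5, 5.5, 6 and 6.8, each with matching buffer controls and inactive-HTG blanks. I'll use 0.15 M succinate for 24 hours at 22°C, and choose the largest consistent ratio of blank-corrected counts with and without expansin, among conditions counting well above background. Bovine serum albumin goes into everything at 0.33 mg/ml, so that merely adding protein doesn't pass for activity. At the winning pH I'll run a dose series and a set with tenfold more albumin. Specific stimulation should climb with dose and persist in that set.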